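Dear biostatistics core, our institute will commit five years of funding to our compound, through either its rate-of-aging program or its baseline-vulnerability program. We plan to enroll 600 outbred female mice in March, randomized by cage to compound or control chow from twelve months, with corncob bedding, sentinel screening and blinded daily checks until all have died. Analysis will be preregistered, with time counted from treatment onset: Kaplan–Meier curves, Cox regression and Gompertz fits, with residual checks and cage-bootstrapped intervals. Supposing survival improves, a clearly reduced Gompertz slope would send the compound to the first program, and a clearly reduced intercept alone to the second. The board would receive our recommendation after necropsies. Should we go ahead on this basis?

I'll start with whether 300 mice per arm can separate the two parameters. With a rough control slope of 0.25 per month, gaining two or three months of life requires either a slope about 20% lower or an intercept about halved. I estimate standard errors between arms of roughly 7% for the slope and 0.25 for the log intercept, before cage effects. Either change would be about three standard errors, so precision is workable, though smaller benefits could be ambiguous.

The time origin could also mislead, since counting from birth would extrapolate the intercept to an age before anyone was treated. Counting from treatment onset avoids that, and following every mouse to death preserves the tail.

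What do those standard errors leave out, though? Even after bootstrapping cages, they describe mice from one intake, living through the same seasons under the same husbandry. The board needs an answer that would hold in the next intake too, and a single cohort gives no estimate of that variation.

This matters especially for the split, because a lower slope and a lower intercept are competing ways to fit the same few months of extra life. Suppose local conditions leave the treated arm with some extra early deaths but the same overall benefit. The fitted intercept rises, the slope flattens to compensate, and the compound appears to slow aging. Under conditions where it prevents those early deaths, it could appear to lower only the baseline. Both cohorts could have tight intervals, good residuals and nearly identical hazard ratios, yet point to different programs. Adding mice to the March enrollment would not expose that risk.

Go ahead with the experiment, but tell the board only whether the compound extends survival, giving both Gompertz parameters as descriptions of this cohort. Enroll an independent cohort, fit it separately, and commit to a program only if the slope and intercept effects agree in direction and approximate size.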